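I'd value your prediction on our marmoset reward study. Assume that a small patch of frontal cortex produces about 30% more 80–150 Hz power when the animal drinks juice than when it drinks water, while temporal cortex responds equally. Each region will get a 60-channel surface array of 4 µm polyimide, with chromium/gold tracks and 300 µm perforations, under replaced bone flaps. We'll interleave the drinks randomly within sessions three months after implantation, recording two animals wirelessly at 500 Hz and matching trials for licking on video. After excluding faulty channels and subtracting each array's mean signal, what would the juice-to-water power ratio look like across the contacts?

I first wonder what three months does to the interface. Polyimide and gold are well tolerated, the chromium is largely buried, and a 4 µm film puts little load on the cortex. The perforations admit connective tissue as well as fluid, which tends to anchor the array. Some tissue may also grow beneath the contacts and attenuate the signal, but randomly interleaved drinks share that attenuation, so it cancels in the ratio. Additive noise does not cancel. If it made up a quarter of the measured power during water trials, 1.30 would become about 1.23. It would have to be several times the neural power to hide the effect, which is unlikely on healthy channels.

Next I consider whether subtracting the mean copies the patch's activity onto other contacts. It does, but weakly. If four of 60 contacts share the extra signal perfectly, each of the others receives one fifteenth of its amplitude, or about 0.4% of its power, while the patch keeps about 87% of that extra power. The patch would have to cover much of the array to give a misleading map.

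The juice itself could change swallowing or jaw movement, and muscle activity overlaps this band. However, matching licking removes much of that difference, the replaced bone attenuates it, and mean subtraction removes most of what arrives broadly across the array. I would suspect a residue only if the increase were diffuse or concentrated at edges near the temporalis.

So I expect a compact frontal cluster with juice-to-water ratios of roughly 1.2 to 1.3, falling off at contacts that only partly overlie the patch. The remaining frontal contacts and the whole temporal array should sit near 1.0. Sampling at 500 Hz covers the band adequately, and the focal difference should be recovered, slightly reduced in size.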